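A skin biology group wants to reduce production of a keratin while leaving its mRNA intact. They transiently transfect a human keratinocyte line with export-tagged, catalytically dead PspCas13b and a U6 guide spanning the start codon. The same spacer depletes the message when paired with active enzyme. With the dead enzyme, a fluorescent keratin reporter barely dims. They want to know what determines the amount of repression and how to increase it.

Repression depends on the fraction of messages occupied when ribosomes arrive. Cleavage is permanent, whereas blocking needs sustained binding, so a spacer can cut well yet block poorly.

Occupancy requires guide-loaded Cas13b in the cytoplasm. Since U6 guides are mainly nuclear, exporting the protein alone leaves that pool small. The guide needs its own way out.

U1 transcripts are capped and exported, so use the human U1 promoter, about 400 bp, with adenosine at +1 for a well-defined start. Natural U1 returns to the nucleus through its Sm site, so replace the entire body, including that site and stem-loop 4, with the 30-nucleotide spacer followed by the direct repeat. The transcript still needs its end processed, so preserve about ten native downstream nucleotides and the 3′ box in place of a terminator. Keep the same protein.

Calculate repression as 1 − (targeting signal ÷ non-targeting signal), separately for U1 and U6 with the same spacer. Support comes largely from transient reporters, so confirm the effect on native keratin by blotting.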